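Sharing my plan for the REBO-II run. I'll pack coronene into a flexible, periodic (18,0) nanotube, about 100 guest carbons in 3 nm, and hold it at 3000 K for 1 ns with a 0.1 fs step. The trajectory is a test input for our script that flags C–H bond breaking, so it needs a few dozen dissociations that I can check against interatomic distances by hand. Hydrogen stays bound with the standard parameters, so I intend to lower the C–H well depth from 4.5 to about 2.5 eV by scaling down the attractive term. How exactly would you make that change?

What does scaling the attraction do? REBO-II adds a steep repulsion to a softer attraction weighted by bond order. Weakening only the attraction moves the minimum outward, so the depth falls faster than the scale factor. The C–H decay constants are about 4.1 and 1.43 per ångström. Treating both terms as exponentials, I get a depth that varies roughly as the factor to the power 1.5. Reaching 2.5 from 4.5 eV therefore needs about 0.68. The plain ratio of 0.56 would overshoot to about 1.9 eV.

How far does the bond stretch? I estimate 0.14 Å, giving about 1.23 Å. Does that collide with the cutoff? Switching runs from 1.3 to 1.8 Å, so the minimum stays below it, although hot bonds will often enter that range. That would distort vibrations and kinetics. Does it matter here? I don't think so. The trajectory only tests a script against distances, and a departed hydrogen will still be plainly different from a bound one.

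Will there be enough events? Four coronenes supply 48 hydrogens. At 3000 K, kT is about 0.26 eV, so the Boltzmann factor is about six in a hundred thousand. With ten to a hundred attempts per picosecond, I get roughly 0.6 to 6 breaks per bond per nanosecond. That is crude, but a few dozen looks plausible. Is the step short enough? Yes, 0.1 fs is ample for a softened bond. Could hydrogen reattach or bind to the tube? It could, but those events can also be checked by distance.

I am fairly confident the plan will serve, so go ahead. In a copy of the potential file, multiply the C–H attractive prefactor B by 0.68, taking it from about 32.36 to 22.0 eV. In LAMMPS, that is the BIJc_CH1 entry in CH.rebo. Leave the repulsion, exponents, cutoffs and splines as they are.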